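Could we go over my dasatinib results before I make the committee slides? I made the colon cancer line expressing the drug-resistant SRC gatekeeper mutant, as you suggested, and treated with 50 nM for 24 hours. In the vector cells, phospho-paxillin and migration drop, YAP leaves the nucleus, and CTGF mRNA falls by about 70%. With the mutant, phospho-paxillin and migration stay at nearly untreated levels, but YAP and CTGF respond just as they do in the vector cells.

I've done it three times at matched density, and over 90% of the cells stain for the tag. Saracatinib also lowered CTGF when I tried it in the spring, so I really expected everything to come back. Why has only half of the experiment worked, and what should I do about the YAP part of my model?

The whole experiment worked. Rescue of paxillin and migration shows that the mutant is active, so dasatinib most likely affects YAP through another target. My first bet is YES1, followed by other SRC family kinases, then ABL. Saracatinib inhibits these too, so it couldn't single out SRC.

Next, express gatekeeper YES1 (T348I) alongside wild type and repeat the same treatment. Meanwhile, knock down YES1 and SRC separately and together, with two siRNAs each, and check YAP and CTGF. If YES1 isn't responsible, try FYN and LYN knockdown, and imatinib for ABL.

For the committee, show SRC driving paxillin phosphorylation and migration, with YAP on a separate branch and YES1 marked as a candidate. Say that restoring SRC is insufficient to restore YAP, and that migration recovers without nuclear YAP returning.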